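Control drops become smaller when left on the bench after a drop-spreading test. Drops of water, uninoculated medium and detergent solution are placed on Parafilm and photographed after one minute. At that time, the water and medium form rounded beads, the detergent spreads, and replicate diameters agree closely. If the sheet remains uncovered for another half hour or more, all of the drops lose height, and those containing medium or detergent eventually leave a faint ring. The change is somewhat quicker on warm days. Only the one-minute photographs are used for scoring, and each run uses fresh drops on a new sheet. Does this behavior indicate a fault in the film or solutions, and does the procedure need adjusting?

No, the film and solutions are behaving normally, and the procedure needs no adjustment. The drops are evaporating, which is why they shrink faster on warm days. The faint rings are salts, nutrients or detergent deposited at the edge as the liquid dries, while pure water has essentially nothing to leave behind.

What matters is the appearance at one minute, when evaporation is negligible. Your negative controls bead, the detergent spreads and the replicates agree, so carry on with the same timing and fresh sheets.

If you ever need a longer reading, cover the sheet with a dish lid and put a damp tissue alongside it to slow drying.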